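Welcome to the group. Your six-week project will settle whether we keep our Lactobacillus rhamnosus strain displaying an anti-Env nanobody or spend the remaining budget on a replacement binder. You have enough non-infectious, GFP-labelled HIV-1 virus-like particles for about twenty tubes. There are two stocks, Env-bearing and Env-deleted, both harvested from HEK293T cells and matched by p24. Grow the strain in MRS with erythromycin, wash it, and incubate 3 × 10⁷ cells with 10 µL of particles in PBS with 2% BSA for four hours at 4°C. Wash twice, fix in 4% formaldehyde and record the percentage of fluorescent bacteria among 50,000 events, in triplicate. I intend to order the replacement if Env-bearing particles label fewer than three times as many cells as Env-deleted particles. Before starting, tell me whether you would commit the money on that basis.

I first want to know whether a good nanobody could fail this test. Time seems ample. Assuming 100 µL per tube, particles diffusing at a typical 2 µm² per second would meet a bacterium within minutes, even in the cold. Counting is also adequate, since 1% of 50,000 events is 500 cells. Fixation may dim GFP, but usually leaves it usable.

The dose worries me more, because matching p24 makes the stocks equal without making them sufficient. If I assume 100 ng of p24 per mL and roughly 10⁴ particles per pg, 10 µL contains 10⁷ particles, or one for every three bacteria. If a cell needs ten particles to clear autofluorescence, hardly any would register even with complete capture. I would need about thirty times that concentration. A pelleted stock could supply it, but nothing stated tells me we have one.

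Would a concentrated stock make the rule safe? That calculation leaves out binding to the bacterium itself. Both stocks carry HEK293T lipids and glycoproteins, and lactobacilli have adhesive surfaces that BSA may not block. Once Env-deleted particles label more than a third of the cells, a threefold difference is arithmetically impossible, even if the nanobody greatly increases the load per cell. Neither problem is established, but either could give a ratio near one with an excellent binder. Poor display could do the same, and a replacement might inherit all of these faults.

So I would not commit the money on that ratio alone, and I am confident of that, although I cannot predict the result. I would first spend eight tubes testing both stocks on our strain and its nanobody-free parent, at 3 × 10⁷ and 3 × 10⁵ cells, recording intensity as well as percentage. That leaves twelve for triplicates at the more informative density. I would also stain for surface nanobody and binding of matching soluble Env, which uses no particles. I would order the replacement only if the nanobody is demonstrably displayed yet gives no Env-specific binding above the parent in either assay.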